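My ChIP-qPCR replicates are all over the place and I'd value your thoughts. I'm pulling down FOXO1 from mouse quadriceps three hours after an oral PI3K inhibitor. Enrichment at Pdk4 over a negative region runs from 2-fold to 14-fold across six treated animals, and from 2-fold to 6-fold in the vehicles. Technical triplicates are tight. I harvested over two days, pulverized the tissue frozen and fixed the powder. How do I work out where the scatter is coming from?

My first suspect is the negative region. When its Ct is near 30 or later, small differences in background swing the ratio severalfold, and tight qPCR triplicates only clear the final pipetting. Replot Pdk4 and the negative region separately as percent input, marking each animal by harvest day, time and ChIP batch.

- If Pdk4 is steady and the negative region wanders, the denominator is the problem. Use more chromatin, average two or three negative regions and report percent input.

- If values split by day or track chromatin yield, suspect preparation. Frozen powder clumps and thaws unevenly, so disperse equal weights straight into room temperature 1% formaldehyde for exactly ten minutes. Check that decrosslinked inputs all run at about 200 to 500 bp, and match DNA amounts across IPs.

- If Pdk4 tracks harvest time, feeding is likely, especially as your vehicles vary threefold too. Insulin drives FOXO1 out of the nucleus, so remove food four to six hours before a fixed harvest time.

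- If extra scatter remains in treated mice, check drug response. Oral exposure varies, and PI3K inhibition causes an insulin rebound that can restore signaling. Blot leftover powder for phospho-AKT and total AKT. High phospho-AKT in the low enrichment animals would support this, and I'd then try harvesting at one to two hours.

The most decisive experiment is to take your two highest and two lowest treated animals and process two fresh aliquots of powder from each, all together. If duplicates agree and the ranking holds, the difference arose in the animal or at harvest. If it collapses or reshuffles, it came from the ChIP. With only chromatin left, you can still test the IP step this way.

Compare the groups on a log scale, too. With six animals, a sevenfold range against a threefold range isn't good evidence that the drug adds variability.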